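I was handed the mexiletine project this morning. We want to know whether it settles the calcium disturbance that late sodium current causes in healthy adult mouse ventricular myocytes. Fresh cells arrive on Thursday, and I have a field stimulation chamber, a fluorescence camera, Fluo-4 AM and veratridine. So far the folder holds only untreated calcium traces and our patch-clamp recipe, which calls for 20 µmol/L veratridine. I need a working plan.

The veratridine dose matters most, and I shouldn't copy that recipe. A clamped cell has its voltage fixed and its sodium dialyzed. In mine, a few persistently open channels can add sodium on each beat, and sodium/calcium exchange probably turns that into calcium loading. Channel potency could mislead me a hundredfold or more, and I can't rescue a hypercontracted cell.

First, I'll load with 1 µmol/L Fluo-4 AM for 30 to 60 minutes, pace at 1 Hz about 10% above threshold, and image in dim light at 20 Hz or faster. I'll keep only stable cells without unpaced events.

Next, I'll pilot 20 nmol/L veratridine, expecting extra transients within minutes. If cells drift toward hypercontracture, I'll go lower. If they stay regular, I'll edge upward. I want persistent events in cells that last the whole run. The evidence for this starting dose is thin, and our temperature and bath calcium could shift it, so my pilot decides.

Each cell then goes through baseline, veratridine, veratridine plus mexiletine, and veratridine alone again. I'll superfuse each treatment for over two minutes and record its last 50 seconds continuously, logging stimulus times. I'll count peaks that match no stimulus, avoiding averaged transients because they can hide them.

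Comparing within cells, I'll calculate suppression as 1 − (mean count with veratridine plus mexiletine)/(mean count with veratridine alone). Relief may be partial. Events should return when mexiletine is removed, or I can't exclude rundown.

I also need mexiletine alone, to check its effect on normal transients, and 10 µmol/L ranolazine, which should reduce events if sodium channels are involved. Before claiming selective late current block, I'd need separate measurements of late current, peak current and sodium/calcium exchange.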